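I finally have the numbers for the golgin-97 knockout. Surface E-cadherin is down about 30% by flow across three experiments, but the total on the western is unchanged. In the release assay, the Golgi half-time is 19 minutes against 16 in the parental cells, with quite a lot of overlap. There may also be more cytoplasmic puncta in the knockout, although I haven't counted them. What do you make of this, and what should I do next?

The surface reduction looks credible, and unchanged total protein suggests redistribution. The overlapping half-times neither establish nor exclude an exit defect, but my bet is that E-cadherin is accumulating in endosomes.

- Count the puncta blind in your existing images, then co-stain for EEA1, Rab11 and LAMP1 to identify them.
- Repeat the flow with golgin-97 re-expressed, or with a second clone, to exclude a clonal effect. Match confluence and detach without trypsin, which can cleave E-cadherin.
- If it rescues, measure internalisation and recycling by antibody uptake or reversible biotinylation. Faster uptake or slower return would explain the surface loss.

If both are normal, measure surface arrival in your release assay, since carriers could leave the Golgi on time and be misrouted afterwards. Microtubule-dependent tubules can hide an AP-1 exit defect, though this may not apply to golgin-97. To check, look for excess tubules and a wider gap between the lines in 10 µM nocodazole, present from four hours before release. I'd start with the counting and the rescue.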